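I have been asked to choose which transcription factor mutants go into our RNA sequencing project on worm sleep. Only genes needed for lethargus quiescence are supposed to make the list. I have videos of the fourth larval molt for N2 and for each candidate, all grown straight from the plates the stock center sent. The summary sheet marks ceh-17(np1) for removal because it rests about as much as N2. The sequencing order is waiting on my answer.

I can't drop ceh-17 on this evidence, because the comparison tests everything that differs between two strains. The np1 stock also carries fln-2(ot611), an X-linked nonsense allele, and its background hides a quiescence deficit. Outcrossed mutants have shorter sleep bouts and longer motion bouts within a lethargus of normal length. Filming more stock animals would only make me surer of a misleading answer.

The order therefore has to wait for the following work.

1. I will genotype fln-2 by allele-specific PCR or sequencing in every candidate, our N2 and the males for crossing.
2. I will backcross to verified wild type, keeping lines that retain np1 and have lost ot611. This matters most, and it also gives me the right strain for RNA.
3. I will film wild type, stock and outcrossed animals under matched conditions, taking a frame every two seconds.
4. I will subtract consecutive images and call change below 1% of body size quiescent, checking that cutoff on paralyzed worms and awake larvae. Quiet runs over six seconds are sleep bouts, and the rest are motion bouts.
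5. I will divide quiescent frames by all frames in ten-minute windows, then tabulate lethargus length, bout durations, transitions and activity outside lethargus.
6. I will model sleep bout duration from preceding motion duration, genotype and their interaction, with animal as a random effect. Wild type sleeps longer after longer activity. That response is impaired in both stock and outcrossed ceh-17 worms, so I can start looking in the existing videos today.

If a deficit emerges only after crossing, I will infer a background modifier and keep ceh-17, with rescue as the follow-up. Blaming fln-2 would require putting ot611 back alone, since crossing removes other variants too. Nor will I assume that the other candidates are masked. For now, the sheet will read, "The stock has similar total quiescence, and the gene's role is unresolved."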